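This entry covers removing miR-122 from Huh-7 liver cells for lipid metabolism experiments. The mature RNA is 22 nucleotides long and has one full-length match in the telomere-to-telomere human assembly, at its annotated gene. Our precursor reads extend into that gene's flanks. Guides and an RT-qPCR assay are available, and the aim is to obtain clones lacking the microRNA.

1. Accept the annotated source. Extra candidates matter for short RNAs such as miR-1275 and miR-4466, which also match ribosomal repeats largely absent from older assemblies, although evidence that those repeats supply mature RNA is mixed. Here, the unique match in a complete assembly and the precursor reads remove that concern.
2. Delete the hairpin with flanking guides as usual, and sequence the clones, because an intact allele could maintain expression.
3. Check mature miR-122 against parental cells, because every knockout needs confirmation. Expect it to disappear, then begin the lipid assays.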